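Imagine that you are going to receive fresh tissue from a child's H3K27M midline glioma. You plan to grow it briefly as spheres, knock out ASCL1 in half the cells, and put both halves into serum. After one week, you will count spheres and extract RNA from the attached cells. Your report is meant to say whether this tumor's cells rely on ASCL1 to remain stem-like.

What might you see after that week? Quite possibly you will see two flat cultures. In the established line DIPG-XIII, controls and knockouts both attach. Then come two to three weeks of increased death, and only afterward do the controls regrow spheres. The knockouts do not. In BT245, the difference shows by about three weeks. With fresh cells, that is a pattern to anticipate and verify, so spend only a few flasks at first.

Keep the starting cells away from serum, as a precaution. You might seed a million dissociated cells per T25 in high-glucose DMEM/F-12 with ten percent fetal bovine serum. Keep both genotypes in stem medium as well, to see whether the knockout grows badly everywhere. Save the floating cells whenever you feed.

Now comes the step that matters most. When the cells start dying, leave them in serum. Look weekly, and count at four to five weeks. Take the mean of ten random low-power fields and multiply it by the ratio of flask area to field area.

For RNA, put spheres in one tube and attached cells in another, and check ASCL1 in both. By around ten weeks, attached DIPG-XIII controls express almost none and look much like knockouts. Yet they grow rapidly when returned to stem medium, while knockouts recover late or never, so replate yours too. To check specificity, add back guide-resistant ASCL1, remembering that rescue may be incomplete.

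What can you write? If only controls and rescued cells recover, "sphere regrowth in serum depends on ASCL1 in these cultures" is safe. "The knockout progenitors differentiated" goes too far, since they might have died or stopped dividing. And if even the controls have no spheres by about ten weeks, "ASCL1 is dispensable" also goes too far. In that event, report that the controls did not regrow, and choose another assay.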